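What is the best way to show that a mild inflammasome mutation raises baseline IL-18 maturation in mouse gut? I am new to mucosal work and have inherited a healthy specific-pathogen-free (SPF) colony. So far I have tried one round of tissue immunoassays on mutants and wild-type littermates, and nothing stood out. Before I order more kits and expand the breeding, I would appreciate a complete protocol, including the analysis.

**Accepted answer:** Change the housing before you buy more kits. An SPF mouse still has a rich microbiota, which induces so much intestinal IL-18 that a slightly overactive inflammasome can go unnoticed. Littermates share that background. Germ-free wild types are expected to lose nearly all of it, so any IL-18 sustained by the mutation becomes much easier to see.

1. Start with serum IL-18 from your present colony. It may reveal a difference that tissue misses and strengthen your case for rederivation.
2. Ask a gnotobiotic facility to place heterozygous embryos in germ-free recipients. Budget several months, breeding included.
3. Mate the resulting heterozygotes to get homozygous and wild-type littermates. Leave them in isolators until collection, and document sterility by both culture and 16S PCR.
4. Set up germ-free mutants, germ-free wild types, SPF mutants and SPF wild types. Match age and sex, and choose numbers from your pilot variance.
5. Take serum, then flush, weigh and snap-freeze whole ileum and colon. Purified epithelium may show only precursor.
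6. Assay the four groups side by side, expressing IL-18 per tissue weight or total protein. Give each mouse its own blot lane to resolve precursor at 24 kDa and mature protein at 18 kDa.
7. For each segment, calculate (germ-free mutant − germ-free wild type) − (SPF mutant − SPF wild type), with a confidence interval. This interaction tests whether the microbiota hid the effect.

Make sure wild-type IL-18 is far lower germ-free. Claim increased maturation only if the cleaved band is stronger, because your kit may also detect extra precursor. Stimulating mice or macrophages is no dependable shortcut, and antibiotics leave microbes behind and remain unvalidated here.

The evidence is confined to one homozygous line, with masking likely but unproven. Your SPF groups matter because a ligand-dependent phenotype could disappear in isolators. Caspase-1 dependence, cell source and disease relevance each need separate experiments.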